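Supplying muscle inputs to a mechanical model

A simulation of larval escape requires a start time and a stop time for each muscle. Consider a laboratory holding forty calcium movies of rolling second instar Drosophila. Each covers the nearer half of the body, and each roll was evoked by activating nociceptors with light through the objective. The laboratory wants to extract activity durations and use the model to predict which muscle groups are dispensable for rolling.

Fit start times from contracting views, and collect additional relaxing views before fitting stop times or removing any muscle. Because larvae roll toward nociceptive input, about 80% of these movies are likely to show muscles entering the C-bend. Pooling them would supply the model mainly with half of the cycle. Muscles vanishing into the blurred bend would seem to stop early, and transverse muscles, which may brighten only in relaxing views, could seem dispensable.

First count the movies by visible phase, independently of rotation direction. Fill the gap by activating Goro command neurons, which can yield both views, or by allowing about six nociceptor-evoked rolls per relaxing recording. That yield is not well established across preparations, so let the local count guide the budget.

Align each view separately using (t − t0)/T, where t0 marks a centered ventral midline in a middle segment and T is the rotation period. Require brightening with shortening as evidence of activity. Leave unobserved intervals as unknown inputs, and test whether the predictions depend on them.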